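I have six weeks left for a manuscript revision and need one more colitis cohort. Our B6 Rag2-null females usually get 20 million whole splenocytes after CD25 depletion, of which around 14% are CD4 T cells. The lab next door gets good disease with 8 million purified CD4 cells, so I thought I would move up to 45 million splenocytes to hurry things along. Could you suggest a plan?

Keep your present dose, since the increase could leave you with healthy mice. At 14%, 45 million splenocytes deliver over 6 million CD4 cells. That many conventional cells can re-establish regulatory T cells when B cells and leftover CD25−Foxp3+ cells accompany them. Your neighbors purify away the B cells, so their dose is no guide. Divide 3 million by your measured CD4+CD25− fraction, giving about 21 million viable splenocytes, and collect colons around day 28. The tipping point is not well established and may vary between facilities, so try a higher dose only as a small parallel group.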